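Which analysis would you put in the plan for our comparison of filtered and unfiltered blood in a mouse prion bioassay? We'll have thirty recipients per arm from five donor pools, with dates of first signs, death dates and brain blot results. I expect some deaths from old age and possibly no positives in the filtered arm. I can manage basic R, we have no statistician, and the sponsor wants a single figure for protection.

I'd report the log10 reduction in infectivity with its lower confidence limit, using the single-hit Poisson model. With no filtered positives, that limit becomes the sponsor's figure.

- Test every mouse blind, including survivors at a fixed end date. For intravenous vCJD or BSE blood, add brain and spinal cord histology with PrP immunostaining, and count a positive blot or specific deposits as infection. Deposits can be confined to the cord, even in healthy survivors, so brain blots alone could overstate protection.
- Count positives whenever they die. Exclude negatives dying before a prespecified cutoff, such as your model's shortest expected incubation, then check sensitivity to a later cutoff and to counting unexplained neurological signs or lesions as infection.
- Calculate infectious doses per mouse in each arm as -log(1-p), where p is the proportion positive. With equal volumes, the reduction is log10(unfiltered/filtered).
- For a conservative limit, use the unfiltered arm's lower exact bound and the filtered arm's upper one.

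For example, with 24/30 versus 0/30:

u <- binom.test(24,30)$conf.int[1]

f <- binom.test(0,30)$conf.int[2]

log10(log(1-u)/log(1-f))

This supports "at least 0.89 logs", or nearly eightfold. Warn the sponsor now that even 30/30 versus 0/30 demonstrates only about 1.2 logs this way.

Split each pool between arms, six mice each, and test the difference with mantelhaen.test(exact=TRUE), stratified by pool. Show each pool's counts too, since the combined figure assumes similar titres.

As a secondary analysis, plot cumulative incidence of confirmed disease onset with cmprsk, treating unrelated deaths as competing events. Avoid ordinary logistic and Cox regression, which break down when an arm has no events.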